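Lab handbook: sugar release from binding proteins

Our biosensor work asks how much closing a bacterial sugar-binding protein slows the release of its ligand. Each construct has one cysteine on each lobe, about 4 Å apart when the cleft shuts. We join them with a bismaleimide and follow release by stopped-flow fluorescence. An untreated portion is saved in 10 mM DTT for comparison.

1. Expect the untreated portion to behave as locked, because such close cysteines can form a disulfide that may survive 10 mM DTT.
2. Titrate fresh DTT from 0 to 150 mM against untreated, crosslinked and wild-type protein. Bismaleimide links resist reduction, so faster release in the untreated sample alone implicates a disulfide.
3. Compare samples at the lowest concentration where the untreated-to-crosslinked rate ratio levels off. Keep it in both syringes, since dilution permits reoxidation.
4. Confirm reduction by mass spectrometry, because the precedent is indirect evidence from one helicase.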